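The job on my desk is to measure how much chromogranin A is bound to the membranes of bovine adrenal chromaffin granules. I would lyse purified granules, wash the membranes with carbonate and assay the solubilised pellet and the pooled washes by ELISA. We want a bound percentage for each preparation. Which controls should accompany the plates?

An ELISA signal from the pellet adds together attached chromogranin and any granule contents left behind. In casein-filled rat mammary organelles, a little luminal β-casein outlasts carbonate and can float with membranes. My granules are densely packed too, which makes a check worthwhile without telling me its outcome.

I'll blot washed pellet beside whole granules. Calnexin and protein disulfide isomerase are ER markers, so I need granule equivalents: cytochrome b561 for membrane, and two soluble cargoes, including an abundant one. Chromogranin can't be its own control.

Should cargo linger, I'll try 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mm NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin, with protease inhibitors. That clears rat β-casein better, but may not help adrenal granules. I'd require clean markers and chromogranin floating with the washed membranes before calling it bound.

If both cargoes disappear after carbonate and the cytochrome remains, I'll run the plates on carbonate pellets.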